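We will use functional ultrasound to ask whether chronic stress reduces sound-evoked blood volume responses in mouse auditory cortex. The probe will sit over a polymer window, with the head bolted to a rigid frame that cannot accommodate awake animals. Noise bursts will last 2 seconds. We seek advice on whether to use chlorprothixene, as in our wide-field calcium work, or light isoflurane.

Review: Most readers will worry about head motion under light sedation, but the bolted frame deals with that. My concern is that a regimen trusted for one signal is being carried over to a signal made by different cells. Success with the first says nothing about drug action on the second. Ultrasound here reports blood volume, so restrained arterioles could flatten both groups and conceal an effect of stress, however lively the neurons.

Optical measurements indicate that chlorprothixene can leave wide-field calcium almost untouched while arteriolar dilation virtually disappears. That finding is not consistent across laboratories, and its consequence for ultrasound remains a suspicion.

I recommend the second option, at about 1% and without chlorprothixene premedication. Arterioles then respond later, but at least as strongly as when awake. Above approximately 1.5%, they reportedly respond less. Use identical settings in both groups, let the baseline level off, and derive the analysis window from a pilot. That pilot should show unstressed mice responding well above silent trials.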